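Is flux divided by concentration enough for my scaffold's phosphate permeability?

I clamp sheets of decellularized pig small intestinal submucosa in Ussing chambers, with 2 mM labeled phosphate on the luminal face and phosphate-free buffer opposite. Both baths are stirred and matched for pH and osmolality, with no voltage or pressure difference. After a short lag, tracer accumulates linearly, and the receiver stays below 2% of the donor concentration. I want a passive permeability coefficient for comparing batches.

Yes, that calculation is right for your material. It becomes misleading in living epithelium, where even saturated carriers can contribute much of the absorptive flux at 2 mM. There you would reverse the gradient and compare directions before calling the flux passive. Your sheets are decellularized, so there are no cells to carry phosphate across, and you have no active component to subtract.

Take the slope of cumulative receiver amount against time after the lag, correcting for what you removed in sampling. Divide by exposed area to obtain J, and then calculate P = J/C. With J in µmol per square centimeter per second, enter C as 2 µmol per cubic centimeter to get P in centimeters per second. Your receiver stays dilute enough that back diffusion is negligible.

Report the result as the scaffold's passive phosphate permeability, along with temperature, pH and hydrated thickness. Keep stirring the same for all batches, and measure several sheets from each so that you can distinguish batch differences from variation between sheets.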